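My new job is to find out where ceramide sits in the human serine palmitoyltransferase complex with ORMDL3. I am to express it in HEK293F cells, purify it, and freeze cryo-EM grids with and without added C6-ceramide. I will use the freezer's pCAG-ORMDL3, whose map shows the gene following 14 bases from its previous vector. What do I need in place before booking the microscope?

Those 14 bases ahead of the start codon worry me. A remnant of that length in this system is known to give mostly ORMDL3 that appears N-terminally shortened. It still joins the enzyme, so my particles could look fine while the complex ignores ceramide and the map lacks both terminus and lipid. I can't say whether internal initiation or proteolysis is responsible, but removal cures it regardless. Sequencing only the gene would miss this. I'll read the junction, reclone without all 14 bases, preserve asparagine 2, and then book the microscope.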